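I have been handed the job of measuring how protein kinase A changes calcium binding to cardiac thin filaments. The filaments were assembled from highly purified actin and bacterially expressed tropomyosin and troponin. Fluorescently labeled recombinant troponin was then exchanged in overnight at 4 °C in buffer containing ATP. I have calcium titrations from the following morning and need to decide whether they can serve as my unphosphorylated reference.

A night with ATP would worry me in freshly skinned muscle, where leftover kinases probably phosphorylate incoming troponin I despite the cold. There I would use lambda phosphatase just before measuring. These filaments, however, were built from purified proteins, so there is no tissue to supply kinases or phosphorylated native troponin.

I will use the morning titrations as they stand. Next I will add protein kinase A to filaments from the same batch, confirm phosphorylation, repeat the titration under matching conditions and subtract the reference pCa50 from the new value.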